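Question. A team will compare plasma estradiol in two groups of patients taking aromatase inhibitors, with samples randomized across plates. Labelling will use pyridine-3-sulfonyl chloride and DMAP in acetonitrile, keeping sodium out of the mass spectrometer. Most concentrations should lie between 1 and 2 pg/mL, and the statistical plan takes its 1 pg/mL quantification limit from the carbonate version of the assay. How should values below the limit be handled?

Model answer. Plate effects are the obvious concern in a group comparison, but randomization keeps them from systematically favouring either group. More troubling is a threshold inherited from different reaction conditions. A quantification limit depends on how much detectable product forms, so exchanging one promoter for another can move it, even while internal standards keep higher readings accurate.

DMAP forms about 40% as much of this derivative as carbonate, although the evidence is narrow. With similar noise, the true limit would be near 2.5 pg/mL, above most of the samples. Keeping the old limit would treat unreliable peaks as measurements, while assigning one substitute value to everything below the new one could erase a real difference.

The chemistry must therefore be settled before the statistics. Replace DMAP with quinuclidine, which gives the same yield as the buffer without inorganic salt. Use its free base in acetonitrile, covering the HCl released and any hydrochloride in the reagent. Optimize from 60 °C and 15 minutes, seeking absolute areas near 100% of a carbonate benchmark, with both sets desalted alike. Then determine the limit in plasma, write that figure into the plan, and treat the values still below it as censored.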